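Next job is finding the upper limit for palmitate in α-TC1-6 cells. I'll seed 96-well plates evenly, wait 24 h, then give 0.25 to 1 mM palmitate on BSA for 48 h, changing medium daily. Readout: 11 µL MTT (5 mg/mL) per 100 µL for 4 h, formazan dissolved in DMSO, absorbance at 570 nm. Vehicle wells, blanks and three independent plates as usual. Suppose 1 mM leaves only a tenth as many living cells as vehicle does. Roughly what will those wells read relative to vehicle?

I start from the fact that MTT signal is roughly the number of living cells multiplied by the reducing activity of each. Palmitate could alter that activity, so the survivors may not match vehicle cells. But with only a tenth remaining, they would need five times the normal activity to read even 50%. A shift of some tens of percent, perhaps twofold, is more plausible, and stressed cells are more likely to reduce less. That would blur the exact figure without disguising the kill.

I also wonder whether the vehicle wells could saturate, inflating the ratio. The final MTT concentration is about 0.5 mg/mL, a standard amount, and α-TC1-6 cells grow fairly slowly. After three days from an ordinary seeding density, with daily feeding, severe compression is unlikely. Any small background from the medium and BSA should come out with the blanks.

I would expect the 1 mM wells to read about 10% of vehicle after blank subtraction, roughly 5 to 15%. For example, a corrected vehicle absorbance of 0.8 would correspond to about 0.08. That would put 1 mM well above the tolerated limit.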